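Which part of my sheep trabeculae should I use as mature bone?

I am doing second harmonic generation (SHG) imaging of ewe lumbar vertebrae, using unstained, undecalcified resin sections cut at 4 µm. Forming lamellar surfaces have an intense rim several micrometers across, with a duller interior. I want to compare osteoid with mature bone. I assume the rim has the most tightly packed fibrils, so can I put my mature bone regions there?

Best answer: Your rim is probably deep osteoid. It has far fewer fibrils than mature bone, but its collagen molecules appear sufficiently aligned to give strong SHG. The interior may look duller because mineral attenuates its signal. Your choice would swap the two tissues.

To settle it, take the section you already imaged for calcium and phosphorus mapping. A serial section will not match closely enough for such a narrow rim. Overlay the images using osteocyte lacunae rather than the tissue outline, since a mineral map can miss osteoid. A bordering strip with SHG and almost no mineral is your candidate deep osteoid. Between rotating crossed polarizers, it should show birefringent bands continuous with the lamellae.

With the rim unsaturated, compute (osteoid − background)/(bone − background) from neighboring, similarly oriented lamellae in one frame. Place the bone region beyond the calcium gradient, which spans roughly 10 µm. Expect a value above one, but the evidence is sparse and there is no established size, so estimate it across your ewes. Check any claim about fibrils by transmission electron microscopy.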